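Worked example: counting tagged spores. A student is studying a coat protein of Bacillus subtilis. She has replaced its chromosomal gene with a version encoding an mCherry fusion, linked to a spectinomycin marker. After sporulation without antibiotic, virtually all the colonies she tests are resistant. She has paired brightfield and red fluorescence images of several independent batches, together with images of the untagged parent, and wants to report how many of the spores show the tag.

Most people would simply count the red spores, and here that is correct. Extra caution is needed with replicating plasmids, which can leave many spores dark despite nearly complete marker retention. This gene resides in the chromosome in one copy, so no plasmid effect needs excluding. Select a few hundred spores per batch in brightfield and score them against the parent's background. Report the fluorescent fraction p of the n spores scored, with standard error sqrt(p(1 − p)/n), for each batch. The existing strain and images are sufficient.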